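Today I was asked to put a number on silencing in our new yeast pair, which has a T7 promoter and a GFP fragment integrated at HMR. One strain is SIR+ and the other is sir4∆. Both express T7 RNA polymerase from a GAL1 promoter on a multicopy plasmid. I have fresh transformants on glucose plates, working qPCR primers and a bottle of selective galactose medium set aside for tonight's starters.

I should start these in 2% raffinose instead. Silenced chromatin leaks under prolonged polymerase exposure, so growing in galactose could shrink repression from a hundredfold or more to a few-fold. At OD600 0.7, I will save an uninduced sample, add galactose to 2%, and freeze pellets at 0.5, 1, 2, 4 and 8 hours. Repression is GFP/control RNA in sir4∆ divided by GFP/control RNA in SIR+. Timing may vary with the construct, so I will quote the two-hour ratio, labeled with its time, provided sir4∆ is then strong and SIR+ near baseline.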